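**Handout: choosing a revealing test**

A hasty reader, seeing a Campylobacter mutant clump and settle in saline just like its parent, would pronounce its flagella normal. Yet bacteria with partly defective flagella can pass this test. Broth containing a trace of detergent can separate the strains, perhaps by weakening adhesion. In general, an easy task lets impaired and healthy systems earn the same score.

**Exercise**

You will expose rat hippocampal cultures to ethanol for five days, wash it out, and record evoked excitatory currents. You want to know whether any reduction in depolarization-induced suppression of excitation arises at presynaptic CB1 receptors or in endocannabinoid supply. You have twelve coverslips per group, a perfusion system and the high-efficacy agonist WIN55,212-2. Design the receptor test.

**Solution**

Reaching for WIN alone would set the receptors an easy task, much as saline does the flagella. It probably requires only a fraction of them, so a receptor defect could be missed and blamed on supply.

The bacterial example suggests making the task harder, but does not tell us how. Diluting WIN may fail, because even its EC50 can stay normal when CB1 function is too poor to support much endocannabinoid signaling. Laboratories report mixed results, so find out whether this happens after your treatment.

Change the agonist. In treated and control sister cultures, measure curves for the natural ligand 2-AG, starting at 0.1–10 µM, and the partial agonist THC, at 0.01–1 µM. Keep WIN for comparison. Stimulate at 0.1 Hz, since faster rates weaken inhibition by partial agonists. A rightward 2-AG shift with a lower THC maximum indicates impaired CB1 signaling. Reduced suppression with three normal curves points toward supply.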